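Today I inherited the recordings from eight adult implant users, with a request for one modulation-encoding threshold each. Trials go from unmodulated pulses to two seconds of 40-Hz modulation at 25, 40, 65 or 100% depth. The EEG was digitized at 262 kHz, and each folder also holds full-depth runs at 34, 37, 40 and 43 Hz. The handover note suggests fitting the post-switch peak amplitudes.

I expect those peaks to be mostly absent below 100%, even where encoding survives, so fitting would give me inflated or meaningless thresholds. I need the steady-state response from the modulated seconds.

Artifact could fool me, though. I'll interpolate out the pulses before filtering, using the contralateral mastoid against Cz, then regress unwrapped phase lag in degrees on frequency across the extra runs. Slope/360 should give 0.030–0.050 seconds; anyone near zero is unmeasurable. For the rest, I'll test the 40-Hz coefficients with Hotelling's T² and record the shallowest significant depth as a ceiling on threshold.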